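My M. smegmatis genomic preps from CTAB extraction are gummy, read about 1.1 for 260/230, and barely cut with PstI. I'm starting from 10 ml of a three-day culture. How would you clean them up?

The likeliest problem is cell wall polysaccharide and glycolipid carrying through, which would explain the gumminess, the low ratio and the poor digestion. Ten ml of a three-day culture can easily overload a small CTAB prep.

To rescue the DNA, dilute it to 500 µl in TE and let it dissolve at 55 °C. Mix in 100 µl of 5 M NaCl, then 80 µl of warm 10% CTAB in 0.7 M NaCl, and incubate for 10 minutes at 65 °C. Add the salt first, because below about 0.5 M NaCl, CTAB precipitates the DNA. Extract with an equal volume of 24:1 chloroform:isoamyl alcohol, spin for 10 minutes at room temperature and take the top layer with a cut tip, leaving plenty behind. Repeat the CTAB and chloroform steps until the interface is clean.

Precipitate with 0.6 volumes of room temperature isopropanol and spool the DNA if you can, since spinning brings contaminants down too. Wash twice with 70% ethanol, dry briefly and dissolve overnight in 100 µl of 10 mM Tris, pH 8. Aim for a 260/230 above 1.8. If the gumminess goes but the ratio stays low, suspect residual reagents and reprecipitate with ethanol.

Test 1 µg, measured by fluorescence or on a gel, with 20 units of PstI in 50 µl for three hours. Alongside, digest a plasmid with known PstI sites, both alone and mixed with your prep. If it only cuts alone, an inhibitor remains, and I would use an anion exchange genomic column. If it fails in both, replace the enzyme and buffer.

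Next time, harvest 10 ml at an OD600 of 0.8 to 1, grown with 0.05% Tween 80, and wash the pellet in TE. Adding 1% glycine for the last three hours helps lysis. Include RNase A, and split any denser culture across three or four tubes.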